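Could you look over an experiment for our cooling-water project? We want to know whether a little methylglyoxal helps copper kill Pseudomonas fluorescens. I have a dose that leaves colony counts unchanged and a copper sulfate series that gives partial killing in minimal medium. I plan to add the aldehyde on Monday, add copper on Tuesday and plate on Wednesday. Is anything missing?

Add a parallel arm that receives both compounds together on Tuesday. Timing can reverse an aldehyde's effect: in *Mycobacterium tuberculosis*, methylglyoxal increases killing when given with copper but appears protective when given beforehand. That protection is unquantified, and your organism may differ.

Give each schedule time-matched untreated, copper-only and aldehyde-only controls. At each copper dose, use colony counts to calculate I = log10(combination / aldehyde only) − log10(copper only / untreated). Negative means sensitization, and positive means protection. Confirm the sign in independent runs of both schedules before rejecting methylglyoxal.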